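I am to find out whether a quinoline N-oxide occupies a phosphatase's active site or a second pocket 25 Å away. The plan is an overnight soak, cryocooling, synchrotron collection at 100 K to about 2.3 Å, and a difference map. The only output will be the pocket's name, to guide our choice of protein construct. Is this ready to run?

I'll be probing a sensitive compound with something that can rearrange it, and altered molecules readily pass as expected ones. Hot thiolate can do that to a sulfur-bearing biaryl, closing an unplanned ring whose NMR pattern resembles the intended product's. In my case, oxygen could move from nitrogen to carbon, probably because of the beam, and spoil an account of the ligand's bonds or contacts.

But I am reporting only a pocket. Migration shifts one atom about 2.6 Å, and a whole ligand cannot travel 25 Å between sites in a crystal held at 100 K. Either isomer's rings would mark where the compound sat before exposure.

So the plan is ready. I'll collect as proposed, inspect both sites for ligand-shaped difference density, and report which is occupied, without refining alternative isomers.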